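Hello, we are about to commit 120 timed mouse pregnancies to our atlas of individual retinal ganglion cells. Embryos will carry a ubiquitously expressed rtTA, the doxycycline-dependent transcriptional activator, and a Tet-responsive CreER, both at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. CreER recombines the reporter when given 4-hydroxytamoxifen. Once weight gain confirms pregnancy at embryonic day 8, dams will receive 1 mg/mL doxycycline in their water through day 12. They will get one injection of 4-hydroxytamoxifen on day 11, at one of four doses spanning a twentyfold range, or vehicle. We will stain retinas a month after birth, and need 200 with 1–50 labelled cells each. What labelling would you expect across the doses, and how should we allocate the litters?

Your dose series assumes that doxycycline fills the embryonic retina with CreER, leaving 4-hydroxytamoxifen to set the labelling. Sparse retinas would seem to confirm that, but you would also get them if only a few cells could make CreER at all.

Could that happen here? Poor drug access seems unlikely, since both drugs cross the placenta and three days should allow induction. Rosa26 should also supply rtTA throughout the retina. However, that does not guarantee that a Tet-responsive promoter placed there stays inducible. From what I know of these promoters, they can be silenced when left idle, and embryos methylate much of their genome around implantation. Your doxycycline starts after that period. If most copies are already shut, extra 4-hydroxytamoxifen has little to act on, and every arm shares the problem.

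The opposite worry is that leaky CreER floods your sensitive reporter. Requiring both drugs should limit this, and your vehicle group would reveal it. That group cannot reveal silencing, because blank controls would simply look reassuring.

Timing also affects what a successful event looks like. At day 11, most retinal cells are dividing progenitors, so one recombination can label a clone containing many cell types, with few or no ganglion cells. A retina within your count range might therefore contain nothing traceable.

My prediction is mostly blank retinas with occasional clusters, and a much weaker dose response than you intend, even at the top dose. Silencing is a substantial risk rather than a certainty, and I would not trust any numerical yield yet.

I would allocate twelve litters now and hold the other 108. Give six doxycycline from the morning of the plug through day 12, accepting that some treated females will not be pregnant, and keep six on your schedule. Within each group, give four the highest dose and two vehicle, then score isolated, traceable ganglion cells as well as total labelling. If early doxycycline restores labelling, adopt it and titrate downwards. Release the remaining pregnancies only when the usable yield per litter supports 200 retinas.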